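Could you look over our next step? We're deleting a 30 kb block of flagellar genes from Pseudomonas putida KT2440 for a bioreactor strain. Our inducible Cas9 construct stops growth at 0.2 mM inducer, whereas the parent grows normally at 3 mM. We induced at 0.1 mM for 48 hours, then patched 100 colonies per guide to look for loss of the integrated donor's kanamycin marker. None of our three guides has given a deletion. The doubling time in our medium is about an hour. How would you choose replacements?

I would retest these three with a brief, high dose. Your 0.2 mM limit applies to sustained expression, and staying beneath it may starve weaker guides of Cas9. Your screen only puts each below roughly 3% at that dose.

1. Grow each strain with selection and without inducer.
2. Wash, then induce for one hour at 1 mM in fresh medium without kanamycin. That is one generation at five times the arresting level, well within the parent's tolerance.
3. Run 0.5 and 2 mM pulses too, plus uninduced and 0.1 mM controls, because the fivefold rule is only lightly tested.
4. Spread on plates lacking inducer and kanamycin so that edited cells can recover.
5. Patch about 300 colonies per guide, enough for a 95% chance at 1%. Check sensitive ones by PCR from beyond the arms and by sequencing.
6. Adopt the dose with the highest confirmed frequency and workable survival.

If nothing appears, examine repair and try new guides, using predicted spacer pairing energy only to break ties.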